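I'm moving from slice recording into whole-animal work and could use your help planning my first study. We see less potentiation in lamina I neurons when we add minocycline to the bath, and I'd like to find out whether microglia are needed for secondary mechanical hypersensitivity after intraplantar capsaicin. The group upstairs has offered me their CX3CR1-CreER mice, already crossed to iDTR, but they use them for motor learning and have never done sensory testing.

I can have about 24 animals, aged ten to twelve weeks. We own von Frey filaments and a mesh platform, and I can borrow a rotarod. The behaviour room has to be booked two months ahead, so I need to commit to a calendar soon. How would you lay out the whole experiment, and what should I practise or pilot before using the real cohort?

Book weeks 5 to 7 after starting tamoxifen, plus earlier practice sessions. I would compare ten ablated mice with ten tamoxifen-treated, saline-injected double-positives, balanced by sex, keeping four for a depletion pilot. Ask upstairs for their dosing protocol and Cre-negative littermates to control for diphtheria toxin (DT) itself.

1. Beforehand, confirm ethical approval and practise up-down von Frey on spare wild types until baselines are stable across days. Pilot capsaicin, starting around 3 µg in 10 µl. Inject near the heel and test several millimetres distally, outside the bleb, so that you measure secondary hypersensitivity.
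2. In week 1, inject tamoxifen intraperitoneally at 150 mg/kg on alternate days for four doses. Start the pilot mice two weeks earlier and look for at least 80% spinal Iba1 loss, with normal dorsal root ganglion (DRG) counts, three days after the last DT dose.
3. Wait four weeks for monocytes to turn over. During week 5, habituate mice to the mesh, train on the rotarod and take two baselines.
4. In week 6, give two intraperitoneal DT doses of 50 µg/kg, 48 hours apart, weighing daily. Stagger mixed batches of four to six into week 7.
5. Test three days after the last dose. DT also kills DRG macrophages, which can promote pain, but their numbers should recover by then while spinal microglia stay depleted. This timing is unproven for capsaicin, so keep day 4 free in case pilot ganglia recover late. Repeat baselines and rotarod, since sickness can mimic analgesia. Inject capsaicin and test blind at 30, 60 and 120 minutes.
6. Perfuse that day, before microglia repopulate, and stain cord and DRG for Iba1 and paw skin for F4/80 to confirm which cells were missing.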